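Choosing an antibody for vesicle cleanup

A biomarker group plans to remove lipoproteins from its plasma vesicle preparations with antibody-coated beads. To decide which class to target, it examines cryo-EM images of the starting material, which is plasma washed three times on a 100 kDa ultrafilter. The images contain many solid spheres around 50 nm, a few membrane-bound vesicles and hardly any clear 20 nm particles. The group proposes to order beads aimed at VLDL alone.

These images cannot justify ignoring LDL. Washed ultrafilter retentate remains rich in protein, whose speckle conceals LDL while leaving VLDL and the occasional vesicle recognisable. Assume LDL is present, and measure it independently, for example by NMR, before choosing beads. Regard faint 18–25 nm shapes as possible LDL only, and never take their absence as proof of successful cleanup. Consider passing the plasma through a 35 nm size exclusion column first. It clears soluble protein and depletes LDL, which suits this purpose, although VLDL will remain alongside the vesicles.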